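Dear student,

A rotating rod is meant to measure how well rats move after spinal injury. Staying on takes willingness as well as ability, however, and many injured rats don't try. Score those refusals as zero seconds, and capable animals look disabled. Whenever a test demands two things, a zero can't tell you which was missing. Now to your project.

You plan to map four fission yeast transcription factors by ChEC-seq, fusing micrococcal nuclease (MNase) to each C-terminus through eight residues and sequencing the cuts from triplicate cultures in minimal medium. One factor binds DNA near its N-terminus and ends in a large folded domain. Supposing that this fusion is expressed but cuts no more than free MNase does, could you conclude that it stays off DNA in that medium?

Your test also demands two things. Binding is the rat's ability, and getting the nuclease onto DNA is its willingness. If that folded domain holds MNase too far away, you would score a bound factor as absent. You can watch whether a rat tries, but you can't watch the nuclease, so you need another construct to tell the failures apart.

In budding yeast, shortening the linker from about 33 residues to eight can abolish cleavage, probably through lack of reach, and need not sharpen cuts. In your species this is a suspicion to test. Give all four factors about 33 mostly hydrophilic residues, including a 3×FLAG tag between factor and MNase, and run short versions only alongside. Cutting by the long version alone would implicate the linker. If you want orientation, tag the end nearest the DNA. Call sites about 30 seconds after adding calcium, and confirm any late peaks with poor motifs by another method.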